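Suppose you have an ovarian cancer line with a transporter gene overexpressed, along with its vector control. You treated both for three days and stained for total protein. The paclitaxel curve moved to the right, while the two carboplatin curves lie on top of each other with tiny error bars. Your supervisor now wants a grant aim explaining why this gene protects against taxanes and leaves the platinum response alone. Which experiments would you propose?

First test the premise. Carboplatin acts slowly, and an early stain probably counts arrested, doomed cells as survivors. Even tenfold resistance can stay hidden, although the evidence is narrow, so check your own line. Tiny error bars show only precision, and the paclitaxel shift validates the timing only for paclitaxel. Run 72-hour and 120-hour exposures side by side, three independent times, keeping untreated wells growing. At each time, divide the modified line's IC50 by the control's. Build your aim around taxane selectivity only if the carboplatin curves still overlap later.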